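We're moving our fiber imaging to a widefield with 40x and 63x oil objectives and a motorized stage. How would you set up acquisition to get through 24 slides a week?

I'd use the 40x oil objective with automated multipoint acquisition. At around NA 1.3, with 6.5 µm camera pixels and no binning, you get about 0.16 µm per pixel, plenty for tract lengths, and 2.5 times the area of the 63x. Save the 63x for very short tracts or figure images.

On each slide, find a well spread region and launch a saved grid of 30 to 40 nonoverlapping fields, aiming for 150 to 200 scorable fibers. Use hardware autofocus if you have it, or a focus map with five to nine points. If focus still wanders, take three planes 0.5 µm apart. Overlap and stitch only if you need long molecules, such as for interorigin distances.

Start at 100 to 500 ms per channel, avoid saturation, and hold settings constant within each experiment. Use #1.5 coverslips and let the mountant cure overnight so they don't shift as the stage moves.

Allow 10 to 15 minutes per slide, or two sessions of 12 slides at up to three hours each. Pilot two slides to check fiber yield, and verify the scale with a stage micrometer. Scoring will probably be your bottleneck, so save calibrated raw files and have a Fiji macro merge the channels and blind the filenames.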